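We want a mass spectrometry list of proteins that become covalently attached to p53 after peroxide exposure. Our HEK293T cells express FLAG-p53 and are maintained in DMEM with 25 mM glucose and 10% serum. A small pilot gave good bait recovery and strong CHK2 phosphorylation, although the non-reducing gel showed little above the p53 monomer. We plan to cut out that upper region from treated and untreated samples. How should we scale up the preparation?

The usual approach is to pool more dishes grown the same way, but those cells may contain almost none of the complexes you want. A larger preparation would then mostly give a longer list of background proteins.

Consider how a partner reaches the gel slice. Peroxide must cause a disulfide to form between it and p53, and that bond must survive until harvest. Thus, recovered partner = total bait × fraction linked at harvest × recovery. More dishes raise only the first term. The second depends on how quickly thioredoxin and glutathione remove disulfides, using NADPH that glucose helps supply. This is the likely, though untested, reason that high-glucose cultures yield almost no complexes while low-glucose cultures can yield about as much as with diamide. Fix that term first.

1. Grow the cells in DMEM with 5.6 mM glucose, 10% fetal bovine serum and 2 mM glutamine, and add peroxide in low-glucose medium too. Moving high-glucose cells into PBS for treatment does not substitute for this.
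2. Pilot overnight and several-day adaptation, since the time needed is unknown. Keep high-glucose dishes in parallel, because the effect rests on limited evidence with tagged p53 in this line.
3. Include untreated cells in each medium. Titrate H2O2 with early harvests, alongside 200 µM diamide for 15 minutes.
4. Incubate cells with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse with 100 mM iodoacetamide.
5. Immunoprecipitate and blot with and without reductant. Choose a condition giving discrete upper bands that collapse to monomer.
6. If only diamide works despite CHK2 phosphorylation, try glucose oxidase for continuous peroxide, expecting a weaker signal. Auranofin also reveals complexes, but its partners may differ.
7. Scale up the successful condition and compare it with untreated cells in the same medium, so that links caused by glucose limitation are not credited to peroxide. Report the glucose concentration with your partner list.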